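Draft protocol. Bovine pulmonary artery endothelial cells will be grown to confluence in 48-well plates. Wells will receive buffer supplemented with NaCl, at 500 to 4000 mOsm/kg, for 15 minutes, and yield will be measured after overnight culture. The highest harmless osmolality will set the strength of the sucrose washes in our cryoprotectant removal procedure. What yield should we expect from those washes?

Comments. The limit is measured in one material and then applied in another. Such a transfer holds only if the quantity being matched is all that matters, which the first material alone cannot show.

Here that quantity is osmolality, and the washes may give a lower yield than your salt curve promises. That direction is a matter of observation: although salt sounds harsher, endothelial monolayers can suffer more in sucrose at equal nominal osmolality. Reports conflict, so measure the direction and size of any difference in this line.

1. Prepare sucrose and NaCl series in the same buffer, matched every 500 mOsm/kg.
2. Allow for nonideality. At molality m, sucrose adds about m(1 + 0.095m) Osm/kg, and ignoring this overshoots the top target by roughly 30%. Check by osmometry.
3. Read resazurin, expose both series together for 15 minutes, and read again after 24 hours, normalising to identically washed isotonic wells.
4. Select an osmolality at which neither curve has dropped appreciably, and confirm it in the full removal procedure.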